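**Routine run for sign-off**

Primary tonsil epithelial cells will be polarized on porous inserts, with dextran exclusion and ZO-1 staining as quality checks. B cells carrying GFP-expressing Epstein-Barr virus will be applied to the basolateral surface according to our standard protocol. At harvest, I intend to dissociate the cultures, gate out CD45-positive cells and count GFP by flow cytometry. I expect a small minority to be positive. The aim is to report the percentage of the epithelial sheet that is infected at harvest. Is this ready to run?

**Review**

The B cells go on the basolateral surface, and for that route your flow count is appropriate. Imaging of these tonsil cultures after basolateral exposure places the positives within the monolayer, so counting them in suspension measures what you intend.

The difficulty with this model comes with rare positives after apical exposure. Those can lie on top of a properly sealed sheet, and a cytometer scores them as though they were in it. Such experiments need each positive located in confocal side views, along with unexposed inserts, earlier time points and washes to weigh pre-existing surface cells against expelled ones. Your route puts the positives in the sheet, and your question concerns the cells present at harvest, so that extra work is unnecessary.

Run the experiment in this order.

1. Confirm dextran exclusion before adding B cells, and stain a companion insert for ZO-1. Both remain valid checks that the layer is sealed.
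2. Expose replicate inserts as planned. Keep an unexposed insert from the same preparation to establish background fluorescence.
3. Rinse both faces at harvest and dissociate the epithelium completely, so that the suspension represents the whole culture.
4. Add the CD45 antibody and a viability dye. Use a sample of the donor B cells to confirm that the CD45 gate removes them, because they can carry GFP themselves.
5. Select live, single, CD45-negative events and set the GFP boundary on the unexposed sample. Acquire enough events for the precision you need. About 100 positives gives a relative counting error near 10%.
6. Divide GFP-positive events in that gate by all events in the gate and multiply by 100. Show each insert's value, grouped by tissue donor.

Describe the result as the percentage of epithelial cells that are reporter-positive at harvest after basolateral exposure. The plan is approved, so go ahead and reserve the cytometer.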